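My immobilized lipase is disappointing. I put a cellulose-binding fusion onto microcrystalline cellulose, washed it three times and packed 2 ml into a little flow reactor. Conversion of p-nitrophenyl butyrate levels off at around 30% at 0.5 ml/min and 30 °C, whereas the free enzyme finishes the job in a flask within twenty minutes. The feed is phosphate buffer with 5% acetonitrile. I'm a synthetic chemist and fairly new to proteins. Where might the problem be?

Your enzyme may be fine, because the likeliest problem is contact time. A 2 ml bed at 0.5 ml/min gives at most four minutes, against twenty in the flask. Assuming first-order kinetics, your 30% would become about 83% at 0.1 ml/min and 97% at 0.05 ml/min.

Try 0.1 ml/min first, passing three bed volumes before sampling, then work through these as needed.

1. If conversion rises as predicted, run slower, lengthen the bed or recirculate.
2. If the rate is still too low, you may have bound little enzyme. Assay the binding supernatant and washes against the starting solution, and load more if needed.
3. If a sample of the solid works much better stirred in a flask, the bed is probably channelling. Repack it as a bubble-free slurry, or use beaded cellulose.
4. If conversion falls over time, the enzyme is leaching or deactivating. Effluent that keeps reacting faster than the feed indicates leaching, which calls for covalent attachment. Otherwise, try less acetonitrile.

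Check that the feed is clear, since this ester is poorly soluble, and make it fresh because it hydrolyses slowly by itself. The yellow colour of p-nitrophenol is also strongly pH dependent near 7, so released acid can make conversion look low. Use 50 to 100 mM phosphate, and read samples and standards at the same pH.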